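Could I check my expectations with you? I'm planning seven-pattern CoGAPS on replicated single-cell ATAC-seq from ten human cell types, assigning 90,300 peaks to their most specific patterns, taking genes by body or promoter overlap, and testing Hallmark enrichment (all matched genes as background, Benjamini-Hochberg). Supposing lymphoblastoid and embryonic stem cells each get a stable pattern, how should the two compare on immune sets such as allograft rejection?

Let's follow the signal from the cells. Lymphoblastoid cells are activated B cells, with open chromatin around antigen presentation, costimulation and cytokine signaling genes. Each cell yields only a fraction of those sites, but CoGAPS pools their shared variation. When we assign peaks to their most specific patterns, immune peaks should go to the lymphoblastoid pattern, while shared housekeeping peaks mostly add noise.

Next we turn peaks into genes, and here we could lose something. Overlap discards intergenic enhancers and credits some intronic ones to the wrong gene. To erase the contrast, though, those errors would have to remove most of the immune signal. Genes such as CD74, CD40 and CD86 have accessible promoters or internal elements in these cells, so plenty should survive.

Finally we count genes against the background. Long genes collect more peaks, which could favor adhesion or developmental sets, but that gives stem cells little advantage in immune sets.

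So we should expect clearly stronger immune enrichment in the lymphoblastoid pattern, with allograft rejection probably significant after correction, and little or none in the stem cell pattern. We would read that label as B cell activation and antigen presentation.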